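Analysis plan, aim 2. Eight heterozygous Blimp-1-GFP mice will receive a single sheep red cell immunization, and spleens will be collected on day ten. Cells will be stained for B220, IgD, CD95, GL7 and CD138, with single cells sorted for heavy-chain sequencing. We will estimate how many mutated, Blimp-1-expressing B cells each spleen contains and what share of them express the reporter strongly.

A quick count inside the GL7-high gate would understate both quantities, because mutated cells apparently lose GL7 as Blimp-1 increases. We will therefore cross GL7 with GFP intensity among B220-positive, IgD-low, CD95-positive cells. All GL7-positive reporter cells will be eligible. Among GL7-low or negative cells, only bright ones will qualify, since dim ones are mostly germline. Conventional B220-intermediate, CD138-positive plasma cells will be excluded. As supporting evidence is sparse, we will sequence included and excluded fractions against a follicular B cell background and measure what the strict gate would have missed.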